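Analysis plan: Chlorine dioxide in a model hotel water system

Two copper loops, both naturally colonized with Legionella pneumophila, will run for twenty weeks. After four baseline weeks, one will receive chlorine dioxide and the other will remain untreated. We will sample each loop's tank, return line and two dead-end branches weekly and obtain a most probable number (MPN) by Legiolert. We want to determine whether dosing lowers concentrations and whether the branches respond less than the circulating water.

Only confirmed concentrations will enter the treatment comparison. Other bacteria can make wells brown or turbid, and one that settles in a branch could saturate its trays week after week while the tank gives true positives. Raw counts would then suggest that dosing fails in dead ends. Controls and dilutions would not identify the growth.

**Collection.** We will take about one liter at each point and concentrate the unused portion for qPCR and buffered charcoal yeast extract (BCYE) plates.

**Confirmation.** No tray will be discarded or reported until its own positives have been checked. A random number generator will select large and small positive wells for sampling under BSL-2 containment and species-specific PCR. No location will stand in for another. Because dosing changes conditions, confirmation will continue throughout.

**Number of wells.** We will test ten per tray, or all positives if fewer. Complete agreement among n wells gives a one-sided 95% lower bound of 0.05^(1/n) on the true-positive fraction, or 74% for ten.

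**Calculation.** Trays without failures will be reported as an MPN with the number tested. Any failure will trigger testing of the remaining positives and recalculation from confirmed large and small wells. If that is impossible, the tray will be unquantifiable. We will apply no proportional correction, since MPN is nonlinear and saturation supplies only a minimum.

**Identification.** PCR-negative wells will be streaked onto BCYE and their colonies retested. Recurring interferents will undergo 16S rRNA gene sequencing.

**Cross-checks.** At each point, saturation accompanied by negative plates and intermittent qPCR detection will suggest interference. Detection by qPCR without growth may represent dead or nonculturable cells.

**Interpretation.** We will compare changes from baseline between loops, location by location. Readings from trays lost before confirmation will remain presumptive and prompt resampling. False positives will not be taken to show that Legionella is absent, that dosing works or that dosing caused the interference.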